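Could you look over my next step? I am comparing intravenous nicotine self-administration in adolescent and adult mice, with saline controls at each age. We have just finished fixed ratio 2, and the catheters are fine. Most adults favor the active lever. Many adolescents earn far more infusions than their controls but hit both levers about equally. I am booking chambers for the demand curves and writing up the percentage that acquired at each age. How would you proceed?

Your adolescents that press both levers are earning well above saline levels. They may discriminate once nicotine costs more, so cutting them now could exaggerate the age difference. Book chambers for every mouse, of either age, whose three-session infusion average exceeds its controls' upper 95% confidence limit (mean + t × SD/√n). Choose a scoring window today. Mice that newly reach 2:1 active to inactive presses during escalation become late acquirers and contribute demand data, with no second intake test. Support for this is thin and comes from rats, so report the early percentages too.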